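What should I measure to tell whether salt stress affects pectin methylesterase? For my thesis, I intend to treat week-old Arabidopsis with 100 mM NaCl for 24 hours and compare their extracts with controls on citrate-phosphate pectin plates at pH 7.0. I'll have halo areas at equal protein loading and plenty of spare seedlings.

Add a salted plate and a pectin blot. Your extracts will look alike, yet sodium salt in the plate strongly increases measured activity, and treated seedlings' soluble pectin binds more antibody against partly de-esterified pectin.

Run 5 µg of one control extract on plates supplemented with either water or 100 mM NaCl, on top of the sodium your buffer already supplies. Keep buffer volumes equal, include boiled extract, and stain after a night at 37°C.

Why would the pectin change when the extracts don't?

That isn't settled. Salt does stimulate the plant enzyme in vitro, with no new protein needed. It may do so in seedlings, with extraction removing the stimulus. Alternatively, it may release already de-esterified pectin more readily and widen halos partly through easier diffusion.

The blot is needed either way. Boil 2–3 mg alcohol-insoluble residue in 250 µL water for an hour, repeat, and combine the supernatants. Spot 5 µg sugar and probe with 2F4 plus calcium, backed by JIM5. Report that result as describing the soluble fraction, and your original halos as extractable activity.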